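Where does an effect go when your equations have no room for it? Picture a tiny step in a molten film of long polymer chains, smoothing out on a nonstick coating. Sliding along the coating speeds it up. Tell your model that nothing slides, and it reproduces the profile beautifully, with a viscosity several times too low.

Or calibrate a voltage dye by bathing cells in extra potassium. Assume too much sodium and chloride leak, and you calculate voltage steps smaller than the real ones. The same brightening now implies a more responsive dye, and later signals are underestimated. Each time, the adjustable number covers for the assumed one.

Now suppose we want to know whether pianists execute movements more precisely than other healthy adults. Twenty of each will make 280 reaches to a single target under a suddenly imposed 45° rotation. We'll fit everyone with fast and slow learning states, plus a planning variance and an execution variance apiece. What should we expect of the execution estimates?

Our equations have no room for noise that changes during learning. That is our no-sliding rule, our borrowed leak, and the fitted variances will cover for it. In this task, execution comes out too large and planning too small. If the groups rely differently on fast learning, we could even mistake that for a difference in dexterity.

You see, the fast state's planning noise seems to scale with its size. The polymer physicist can calibrate on a surface without slip, but we must test this within learning itself. So add κ² times the squared fast state to that state's noise variance, and fit an error-dependent execution model too. Don't expect AIC to decide clearly. Subtract the noise-free trajectories, follow lag-one autocovariance through 21-trial windows, and compare with simulations: upward after the rotation suggests planning, downward suggests execution. Then compare pianists with the others under the model that gets that time course right.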